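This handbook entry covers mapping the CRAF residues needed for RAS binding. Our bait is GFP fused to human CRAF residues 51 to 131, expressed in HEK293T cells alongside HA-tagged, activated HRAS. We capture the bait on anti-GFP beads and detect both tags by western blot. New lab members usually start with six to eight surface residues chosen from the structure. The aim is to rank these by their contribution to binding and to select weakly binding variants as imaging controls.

Make one alanine mutant per candidate and compare each directly with the wild-type bait. A second, unphosphorylatable background is needed when a bait carries an inhibitory site, because a substitution can raise phosphorylation there and reduce binding indirectly. CRAF's inhibitory sites, including S43 and S259, lie outside residues 51 to 131, so single mutants suffice.

1. Sequence every insert, since an unintended change could also weaken binding.
2. Transfect wild type, mutants and GFP alone on the same day. The GFP sample shows how much HRAS sticks nonspecifically.
3. Blot the soluble lysates for both tags, because poor expression or aggregation can mimic a binding defect.
4. Wash all beads identically, as longer washes strip away more partner.
5. Subtract background, divide precipitated HRAS by precipitated bait, and express the ratio relative to wild type. This corrects for uneven capture.
6. Repeat with independent transfections to see whether the ranking holds.
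7. Check the folding of weak binders before reporting them as likely contacts, since one substitution can destabilise a small domain.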